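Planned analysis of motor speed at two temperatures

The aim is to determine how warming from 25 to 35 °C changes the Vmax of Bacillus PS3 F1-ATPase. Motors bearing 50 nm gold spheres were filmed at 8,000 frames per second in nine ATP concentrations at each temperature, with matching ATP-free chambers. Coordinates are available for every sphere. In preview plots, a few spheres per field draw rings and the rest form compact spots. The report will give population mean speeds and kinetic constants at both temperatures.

The compact spots deserve attention, because they may include most of the active motors. A small orbit blurred by position noise looks filled in. The few rings can be slower than average, so using them alone risks a low Vmax with an ordinary Km and an excellent fit. Extra drag on wide orbits is a possible but unproven explanation. Angle tracking would undercount turns in the spots through false center crossings. Directional spectra will therefore supply both the list of rotors and their speeds.

1. Clean the data. Reject paired spheres by brightness or orbit radius, along with tracks that jump to a neighbor. Process ATP-free chambers identically.

2. Obtain the two-sided power spectrum of z = x + iy. Define F as power in the direction of motor rotation and R as power against it.

3. Evaluate S = sum(F − R)/sum(F + R) between the drift cutoff and 4,000 Hz. Use 5% of the condition's typical rotation rate as the cutoff, capped at 10 Hz.

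4. Handle pauses by fitting a robust piecewise trend to angle and keeping the longest interval faster than one-third of that sphere's maximum.

5. Fit a Gaussian to the interval's F − R and record its center as the speed. This assumes sustained, mainly one-way rotation well below 4,000 Hz.

6. Admit rings and spots alike if S reaches 0.15 overall and 0.2 in the interval, and the Gaussian covers at least 80% of the difference area.

7. Graph S against apparent angular speed. Confirm that controls are symmetric around zero and ATP extends only one side. Make the criteria stricter until nearly all controls fail, and estimate false positives with mirrored criteria.

8. Validate at each temperature using spheres with at most 2% of positions within one-third of the fitted radius. Test the estimator by comparing their angular and spectral speeds. Test selection by comparing them with the remaining rotors, using spectral speeds for both groups.

9. Average all admitted speeds by concentration, and fit a Michaelis-Menten curve for each temperature.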